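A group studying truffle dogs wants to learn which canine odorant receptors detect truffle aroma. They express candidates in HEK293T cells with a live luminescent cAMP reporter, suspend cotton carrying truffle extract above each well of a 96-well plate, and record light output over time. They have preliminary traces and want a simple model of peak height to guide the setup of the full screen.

Write the light output as L(t,V) = B(t,V) + G(V)A(t,V), where V is medium volume, B is baseline, A is receptor activation and G is cell and reporter performance.

Diffusion time scales with depth squared, which favors thin layers if G stays constant. However, removing medium may stress cells and reduce substrate, lowering G. Expect 20 µL to yield roughly a third of the 50 µL peak.

Subtracting matched unstimulated wells leaves GA, so comparing activation requires equal volumes. Use 50 µL throughout. Evidence is limited, so check neighboring volumes with your receptors.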